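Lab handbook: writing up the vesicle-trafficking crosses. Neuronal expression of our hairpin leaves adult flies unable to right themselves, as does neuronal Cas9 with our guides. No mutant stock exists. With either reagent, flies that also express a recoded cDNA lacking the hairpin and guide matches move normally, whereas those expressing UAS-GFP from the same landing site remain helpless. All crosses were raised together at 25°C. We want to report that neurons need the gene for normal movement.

The usual approach is to credit the gene when RNAi and somatic CRISPR agree, and its flaw is that separate side effects can each leave a fly helpless. That matters when sickness is backed by neither a null nor a convincing rescue. Our recoded cDNA rescues both treatments, so the usual reading holds.

1. Tabulate righting scores by genotype, with proportions and confidence intervals. These show the size of both the defect and the recovery.

2. Put the cDNA flies beside the reagent-only flies in the figure. Both carry the reagent and its possible off-targets, so recovery on restoring this one product ties the defect to its loss.

3. Include the GFP flies. They carry the same number of UAS transgenes and stay impaired, which excludes dilution of GAL4 as the reason for recovery.

4. State that the gene is required in neurons for normal righting at 25°C. That wording matches the tissue and conditions tested.

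5. Submit without waiting for germline mutants, because the rescue has already answered the specificity question for this claim.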